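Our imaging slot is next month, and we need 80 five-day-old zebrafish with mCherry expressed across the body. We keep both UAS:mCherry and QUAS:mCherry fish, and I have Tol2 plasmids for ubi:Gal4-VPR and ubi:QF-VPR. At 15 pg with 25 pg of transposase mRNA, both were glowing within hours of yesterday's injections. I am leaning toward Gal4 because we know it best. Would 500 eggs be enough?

Choose QF-VPR and your QUAS fish. Early brightness does not predict survival. Although both drivers carry VPR, Gal4's DNA-binding domain makes sustained, body-wide expression much more lethal. By day five, expect essentially all your Gal4 embryos to be dead and most QF embryos to be alive, so even 500 eggs would not make Gal4 workable. Follow yesterday's dishes to day five to confirm this in your hands. Then divide 80 by the proportion of QF-injected eggs that became normal, red larvae, and inject that many plus a reserve.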